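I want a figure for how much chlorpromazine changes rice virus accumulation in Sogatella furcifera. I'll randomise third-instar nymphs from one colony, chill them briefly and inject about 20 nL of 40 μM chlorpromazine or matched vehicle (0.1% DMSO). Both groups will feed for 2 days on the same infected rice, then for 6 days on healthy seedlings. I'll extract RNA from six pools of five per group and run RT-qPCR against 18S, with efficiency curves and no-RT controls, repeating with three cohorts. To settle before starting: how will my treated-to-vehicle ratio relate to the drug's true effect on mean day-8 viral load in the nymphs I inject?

Chilling, wounding, DMSO and the virus source are shared, so the question is whether the drug introduces a difference that distorts the measurement. Selective death is one candidate, because only survivors are assayed. The dose, however, is 0.8 pmol, or about 0.3 ng. In a nymph of roughly 0.3 to 0.5 mg, that gives a few micromolar before clearance and tissue binding, below the tens of micromolar usually associated with cytotoxicity. Even 10% extra mortality confined to virus-free insects would raise the mean by only about 11%. Injection deaths should fall similarly on both groups, and survivor counts will confirm this.

The 18S reference is another candidate, since its error cancels only if treatment leaves it unchanged. A spurious twofold effect would require a twofold change in ribosomal RNA per insect, which is unlikely eight days after one small dose. Extraction and reverse-transcription losses should be alike in both groups, and the efficiency curves address amplification differences.

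Chlorpromazine could also alter feeding, so sharing a plant does not guarantee equal virus intake. Marked sedation is unlikely at this dose, and any resulting change in load would still belong to the drug's total effect. It would matter only when attributing that effect specifically to endocytosis. Six days on healthy seedlings allows the original meal to clear.

The ratio should therefore approximate the true effect on mean day-8 viral RNA load, with no substantial bias expected in either direction. It should be calculated within each cohort from arithmetic means of the linear, efficiency-corrected pool values, with pools drawn regardless of infection status.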